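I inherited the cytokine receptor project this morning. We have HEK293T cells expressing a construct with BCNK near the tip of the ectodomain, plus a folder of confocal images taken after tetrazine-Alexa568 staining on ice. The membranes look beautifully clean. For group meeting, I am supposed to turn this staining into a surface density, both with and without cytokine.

What I lack is the fraction of receptors carrying dye. Clean outlines cannot tell me that, and neither can a solution rate constant. On living cells the reaction sprints for a minute or two and then crawls, so five cold minutes at 1.6 µM reaches roughly a fifth of an exposed site. If I assumed completion, my density could be fivefold too low. Waiting or warming would buy little, and raising the concentration gives less than proportional gains while risking the cells. I need an independent count.

First, I will fuse eGFP to the cytoplasmic end and include cells grown without BCNK, which should stay essentially unstained.

Second, I will pre-chill the cells, give them 1.5 µM dye for five minutes on ice to limit uptake, and wash.

Third, I need each fluorophore's brightness, B = count rate / particle number, from fluorescence correlation spectroscopy in solution at my imaging settings. Tetrazine quenches the dye, so that aliquot first gets 30 minutes with 500-fold excess BCNK.

Fourth, I will image 15 to 40 cells at their equators, counting photons below detector saturation, and use one membrane mask for both colors.

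Fifth, I will calculate N = mean counts / (pixel dwell time × B), dividing the eGFP value by 0.8 for dark molecules. Efficiency is N(dye)/N(eGFP). Density is N(eGFP)/(πw₀z₀), where w₀ and z₀ are the lateral and axial focal radii.

Finally, I will confirm that efficiency stays flat across expression levels. A saturating 1:1 fluorescent ligand, corrected for its unlabeled share, should also read 100% occupancy on the eGFP-tagged receptor lacking BCNK. Using it on the mutant would require a titration, since BCNK can weaken binding.

The cytokine condition needs its own efficiency, because bound ligand may lower labeling. Other groups' experience is mixed, so one fifth remains a planning figure until I have checked it here.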